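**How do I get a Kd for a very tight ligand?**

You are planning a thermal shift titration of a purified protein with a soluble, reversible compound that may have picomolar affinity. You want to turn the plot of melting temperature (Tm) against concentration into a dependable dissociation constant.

Watch for Tm rising to 1:1 and then staying level. This happens with related sulfonamides and purified carbonic anhydrase IX at pH 7, possibly because of slow dissociation or irreversible denaturation. A whole-curve fit takes the lost rise for weaker binding. Other systems need their own validation, so work through these checks.

Run your compound and a weaker reversible binder to 20 equivalents without varying solvent.

- If Tm jumps and then keeps rising as predicted, fit everything.
- If precipitation caps Tm well above 1:1, fit the soluble range.
- If both compounds flatten, look for an assay fault.
- If only yours flattens at 1:1, anchor the ligand-depletion model provisionally on that point and the ligand-free Tm, dropping the remaining plateau.

Verify an anchored result by changing pH until binding is weak enough for the whole curve to fit, with a new ligand-free Tm. Calculate both intrinsic values as observed Kd times the fractions of ligand and protein correctly protonated for binding. Use an independent assay if they diverge or the plateau stays. Keep the estimate if they agree to about twofold.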